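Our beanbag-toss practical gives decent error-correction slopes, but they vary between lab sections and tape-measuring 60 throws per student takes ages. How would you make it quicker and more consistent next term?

I'd replace the tape measure with a striped target sheet and have a partner call out each landing position. Scoring then takes seconds, so 60 throws should fit into about ten minutes.

1. Make identical targets from roughly 2 m squares of felt or carpet, which limit sliding. Draw numbered stripes 5 cm wide, scoring only the direction you analyze. Number them consecutively from one edge so nobody has to call minus signs.

2. Fix the setup with taped floor marks, a distance of about 3 m, matching beanbags and underarm throws with the dominant hand. Pilot it first, and adjust the distance so that nearly every throw lands on the sheet.

3. Work in threes, with a thrower, a spotter and a recorder. Score first contact, and clear each bag so it can't become an aiming mark. Keep calls quiet, since they give the thrower extra feedback.

4. Give every section the same written instructions, ten practice throws and a steady pace of one throw every six seconds or so. Practice, pauses and advice about aiming can all change the slope.

5. Use one spreadsheet that converts stripes to signed errors, plots them in order and fits the slope. Leave missed readings blank, so that nonconsecutive throws never get paired. If students are still finding the range after practice, their run of large errors on one side can flatten the slope. In that case, fit only the later throws, where errors are level and near zero. Using the last 30 for everyone is a simple rule, though it costs precision.

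Still collect all 60 throws. If you regress the change in error on the previous error, each student's slope has a standard error of roughly 0.1 even with the full set, so sections of 20 can differ by 0.05 to 0.1 by chance. Plot last term's section means with confidence intervals to see how much needs fixing, and check whether dropping early throws brings them closer. That regression also gives a slope near minus one for purely random throws, so shuffling each student's analyzed throws makes a useful comparison.

If you need both dimensions or finer resolution, film the sheet with a fixed phone and click the landing points in the free program Tracker. You get a checkable record, although the clicking takes longer than live scoring.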